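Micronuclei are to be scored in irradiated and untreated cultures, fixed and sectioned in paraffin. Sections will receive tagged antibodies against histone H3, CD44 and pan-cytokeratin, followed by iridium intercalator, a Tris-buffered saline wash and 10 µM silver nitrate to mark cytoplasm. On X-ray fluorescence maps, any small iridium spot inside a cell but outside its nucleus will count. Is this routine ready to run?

The assay scores small specks on a specimen treated with two stains in succession. Whenever stains can precipitate together, their debris carries the very label used to recognise the target, however cleanly the detector separates the signals.

A stray iridium particle over cytoplasm would satisfy this scoring rule. Frequencies would err upward, untreated cells could seem damaged, and uneven debris could mimic or hide an effect of irradiation.

The routine needs changing, because silver nitrate after iridium intercalator can produce flakes containing both metals at just 10 µM. The cause has not been identified, and replacing the saline wash with water is not a demonstrated cure. Remove the silver step altogether. Give ten minutes of intercalator, one five-minute wash in Tris-buffered saline and a brief dip in doubly distilled water, then dry overnight at room temperature. Check candidate spots against histone H3, and define the surrounding cell from an average of the CD44 and pan-cytokeratin images, each first scaled from zero to one.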